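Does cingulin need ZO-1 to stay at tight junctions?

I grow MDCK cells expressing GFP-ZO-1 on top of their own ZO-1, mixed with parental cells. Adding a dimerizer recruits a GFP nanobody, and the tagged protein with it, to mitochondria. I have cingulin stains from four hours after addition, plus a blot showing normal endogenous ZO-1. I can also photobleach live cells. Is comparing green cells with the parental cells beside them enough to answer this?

That comparison could show no difference even if ZO-1 does hold cingulin. Abruptly extracting part of a scaffold population can disrupt complexes despite the untagged remainder. Partners may leave and return within an hour, and the disturbance can enter cells that have no tagged protein. You could therefore be comparing two recovered populations, or two affected ones. This behavior is known for Dishevelled in fly wings, so treat it as a possibility to test for ZO-1.

1. Fix the timing first. Watch live to find when junctional GFP clears, and make induction as fast as the cells tolerate. Fix at that moment and every hour afterward. Score both the presence of cingulin at junctions and its pattern, since returning protein may be disorganized.

2. Find out where unaffected cells begin. Measure cytoplasmic cingulin with a circle of constant size, avoiding membranes, inside green islands and in each successive parental row on all sides. Average per monolayer. Use rows where the curve has flattened as your reference.

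3. Test whether native ZO-1 protects. Compare your line with tagged ZO-1 in a knockout background, and try several expression ratios. Stain for ZO-1 as well, because your blot cannot tell you whether it is still at junctions.

4. Include untreated cultures, dimerizer on parental cells alone, and dimerizer on cells with the trap but no GFP target.

5. Photobleach cingulin and other partners labeled in a color the nanobody does not bind. Multiply prebleach intensity by (1 − normalized recovery plateau) to obtain the stable amount. A partner can look normal while exchanging more freely.

6. Repeat with an independent tool, such as inducible cleavage, on its own time course. Verify that total cingulin, E-cadherin and the cytoskeleton are unchanged.

An established knockout cannot replace these steps, because it has had time to adapt.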